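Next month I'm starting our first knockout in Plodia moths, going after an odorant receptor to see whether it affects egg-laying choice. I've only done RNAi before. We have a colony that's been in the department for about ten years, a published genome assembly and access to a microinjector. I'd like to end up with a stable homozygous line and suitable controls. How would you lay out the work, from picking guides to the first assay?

I'd inject Cas9 protein with two guides and establish two independent frameshift alleles. Allow eight to ten months, at four to five weeks per generation at 28°C.

1. Confirm the gene model and expression using female antennal cDNA. Sequence the target exons in about ten colony moths, since differences from the assembly can defeat guides and primers. Check for Z linkage, which makes females hemizygous and changes the crosses. A colony may also carry a deletion across the target, so follow up any moth whose target repeatedly fails while a control gene amplifies. Carriers sequence as wild type, so breed your injection and crossing stock from pairs with full copy number by qPCR against a single-copy autosomal gene.

2. Choose guides 100 to 200 bases apart in an early shared coding exon, avoiding matches to related receptors. Deletions will then show on a gel.

3. Practise on the eye pigment gene white, whose mosaic eyes show that delivery works. Meanwhile, pilot the assay to find an odour and dose that wild types reliably prefer.

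4. Inject 300 to 500 eggs within an hour of laying, starting around 300 ng/µl Cas9 and 150 ng/µl total guide. Brief CO2 exposure prompts mated females to lay. Keep injected eggs humid and include a buffer-only batch. If that also hatches poorly, try finer needles and smaller volumes.

5. Separate the sexes before emergence, using the testis spot visible in male larvae. Pair 30 to 50 survivors individually with moths from the checked stock, genotype them after they reproduce, and screen about 16 offspring per edited parent. If none are edited but white worked, change guides.

6. Sequence carriers and keep frameshifts from two different founders. Backcross twice to dilute off-target mutations, then intercross. Adults are short-lived, so genotype from a leg on emergence day.

7. Confirm copy number in apparent homozygotes, since an edit opposite a deletion also reads as homozygous. Found homozygous lines from several pairs, and keep heterozygous backups in case inbreeding or the mutation impairs mating.

For the first assay, compare knockout and wild-type sisters, about 40 each, matched for age and mated to colony males. Give each female odour and solvent sites overnight, randomise sides and count blind. Treat each female as one replicate, and record total eggs as well as preference, so that poor laying isn't mistaken for altered choice.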